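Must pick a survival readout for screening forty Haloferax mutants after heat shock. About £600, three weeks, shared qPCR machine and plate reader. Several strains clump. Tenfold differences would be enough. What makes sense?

I'd use spot dilution plating. It resolves tenfold differences comfortably, should fit well within £600 and needs neither shared instrument.

Spend the first week finding a treatment that leaves about 10% of the parent alive, trying 55, 60 and 65 °C for 15 to 60 minutes. Then heat 100 µl of each exponential culture, matched for OD, in PCR strips in a water bath. Make six tenfold dilutions in 18% salt water and spot 5 µl onto well-dried Hv-YPC or your usual agar. Bag the plates, incubate at 45 °C and count at days four and seven, since injured cells appear late. Run three independent cultures, comparing each with its own unheated aliquot, and include the parent in every batch. Keep week three for confirming hits.

Clumps can exaggerate survival because one live cell makes the whole clump a colony. Pipette thoroughly before heating and diluting, and check troublesome strains under the microscope. Avoid detergents, which can lyse Haloferax. If clumps persist, let them settle briefly, test the upper suspension and flag those strains.

Regrowth time in the plate reader would be better for hundreds of mutants, but clumping disturbs the readings. Viability qPCR would take too much of your time to validate.

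Pour plates early, and use a multichannel pipette with fresh tips at every dilution.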